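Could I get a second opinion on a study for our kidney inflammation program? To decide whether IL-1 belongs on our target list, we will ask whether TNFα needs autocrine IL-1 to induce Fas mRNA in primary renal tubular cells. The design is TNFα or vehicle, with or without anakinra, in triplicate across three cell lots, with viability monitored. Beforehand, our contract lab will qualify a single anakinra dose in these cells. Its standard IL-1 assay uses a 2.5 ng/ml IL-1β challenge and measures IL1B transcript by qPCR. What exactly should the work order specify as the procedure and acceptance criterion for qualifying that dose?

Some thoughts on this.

The result that would take IL-1 off your list is Fas induction that persists despite anakinra, so the qualification has to make that negative believable. Anakinra blocks both IL-1α and IL-1β at their shared receptor, so challenging with IL-1β alone is reasonable. Your viability checks and anakinra-only arm should expose toxicity posing as inhibition.

Incomplete blockade is harder to dismiss. Anakinra is competitive, cells can respond with very few receptors occupied, and genes differ in how much signal they need. IL1B could fall almost to baseline while the remaining signal still induces Fas. You would then call Fas independent of IL-1 when it isn't. I don't know that Fas is the more sensitive gene in these cells, but the standard assay cannot exclude it, and measuring Fas directly costs little.

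Would 2.5 ng/ml be a fair challenge? It probably exceeds what tubular cells release into the medium, so I would keep it. The proteins are similar in mass, making 10 µg/ml anakinra roughly a 4,000-fold excess and a sensible candidate.

The work order should therefore specify vehicle, anakinra alone, IL-1β alone and both together, in triplicate in all three lots. Add 10 µg/ml anakinra an hour before the challenge, leave it in, and measure Fas mRNA using the main study's medium, density and harvest time. Accept the dose only if, in each lot, IL-1β clearly induces Fas, say at least twofold, and anakinra removes at least 90 percent of that increase, leaving Fas within about 1.25-fold of anakinra alone with viability unchanged. If IL-1β does not induce Fas, report the qualification as inconclusive, since IL-1 might still cooperate with TNFα. IL1B suppression alone should not earn a pass.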